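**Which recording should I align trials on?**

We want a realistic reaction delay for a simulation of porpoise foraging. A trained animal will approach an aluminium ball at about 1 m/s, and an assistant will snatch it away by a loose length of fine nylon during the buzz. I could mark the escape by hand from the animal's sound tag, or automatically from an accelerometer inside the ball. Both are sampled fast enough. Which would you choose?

**Best answer**

Your options observe the event from opposite ends, one where it is produced and one where it is received. Mechanical events often have a preliminary stage that sends almost no signal outward. An instrument that catches this stage gives a crisp, repeatable start time that is too early.

Here the nylon straightens, and the ball swivels until its attachment faces the assistant. Neither does much to the echo, so the porpoise probably has no cue yet. Acceleration can precede the reversal in range by around 100 ms, about as long as the response itself takes. Your simulated predator could end up twice as sluggish as the real one, and lose fish that it ought to catch.

Choose the sound tag. Stack the echo envelopes from successive clicks into an echogram, with range equal to sound speed × echo delay / 2. When the ball outruns the porpoise, its trace forms a V, and the apex is time zero. Ask for brisk pulls and discard gradual or obscured turns. Hand picking can be good to about 10 ms, and being one click out costs only about 2.5 ms.

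The accelerometer's job is to measure strength: remove gravity and take the root-mean-square acceleration over the 500 ms after the first transient. Quote that alongside the delay, since the value you give your model will describe fast escapes.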